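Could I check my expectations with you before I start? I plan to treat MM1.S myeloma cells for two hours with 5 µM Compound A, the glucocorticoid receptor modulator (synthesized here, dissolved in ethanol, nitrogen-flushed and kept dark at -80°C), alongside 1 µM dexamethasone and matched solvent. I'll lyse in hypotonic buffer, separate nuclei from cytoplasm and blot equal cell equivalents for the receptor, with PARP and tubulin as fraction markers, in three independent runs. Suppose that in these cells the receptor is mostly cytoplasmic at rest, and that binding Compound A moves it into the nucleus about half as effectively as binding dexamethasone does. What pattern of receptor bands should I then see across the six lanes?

You should see a strong cytoplasmic and faint nuclear band with solvent, a weakened cytoplasmic and strong nuclear band with dexamethasone, and intermediate bands in both fractions with Compound A. Its nuclear gain over solvent should be about half that of dexamethasone. With equal cell equivalents, what leaves one lane appears in its partner, so each pair should sum to roughly the same total, two hours being short for much receptor downregulation. I did wonder about Compound A breaking down, since it is labile in water, but your stock is well protected and translocation takes only tens of minutes after dilution. PARP should stay nuclear and tubulin cytoplasmic throughout.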